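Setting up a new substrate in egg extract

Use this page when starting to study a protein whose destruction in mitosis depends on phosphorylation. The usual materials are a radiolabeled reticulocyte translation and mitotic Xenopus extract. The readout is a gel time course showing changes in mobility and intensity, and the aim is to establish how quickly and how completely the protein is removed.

1. Set aside some translation untreated. Used alone, it could mislead, since phosphorylation in lysate can help molecules reach a hyperphosphorylated, nondegradable state sooner.
2. Strip phosphates from another portion with alkaline phosphatase agarose (37°C, 30 minutes) to remove that advantage.
3. Desalt both on spin columns. This also catches the beads, whose enzyme would perturb the extract.
4. Follow both in one extract, expressing all bands together as a fraction of time zero.
5. Retain the treatment only if it makes destruction more complete. Support comes from one protein, so each new substrate needs this comparison.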